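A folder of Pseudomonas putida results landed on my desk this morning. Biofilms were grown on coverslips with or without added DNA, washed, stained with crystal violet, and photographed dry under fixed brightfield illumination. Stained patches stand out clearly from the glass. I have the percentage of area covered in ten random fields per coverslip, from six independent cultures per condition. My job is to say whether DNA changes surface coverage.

These numbers come from light passing through a stained layer that is still on its coverslip. Each pixel is classed as covered or bare, and the covered pixels are counted.

DNA and crystal violet together would make me cautious if the readout were an ethanol extract. A treatment can change how much dye the biofilm holds back, and then the same surfaces need an acetic acid elution to reveal the remainder. Here the stain was photographed in place. No measurement depended on its release, so a second solvent has nothing to correct.

I will do the ordinary analysis. After confirming that one threshold rule was used throughout, I will average the ten fields for each coverslip and treat the independent cultures as my replicates. Then I will plot the six values per condition and estimate the difference in mean coverage with a Welch confidence interval. I will report it in percentage points of surface covered, which answers the question without implying anything about thickness or cell counts.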